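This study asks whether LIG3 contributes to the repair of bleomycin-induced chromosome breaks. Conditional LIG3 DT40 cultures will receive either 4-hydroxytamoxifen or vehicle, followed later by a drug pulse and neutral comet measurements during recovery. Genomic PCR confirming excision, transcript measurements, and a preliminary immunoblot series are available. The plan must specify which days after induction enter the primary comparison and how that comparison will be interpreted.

Data from such cultures reflect processes that run at different speeds. The transcript drops within hours, extract ligation collapses by days 2 to 3, and apoptosis begins near day 4, while the immunoblot band persists. Requiring a blank blot would therefore select dying cells. Eligibility will depend on activity and apoptosis alone.

Both arms will be sampled on days 1, 2, 3, 3.5, 4, and 5, with apoptosis scored each time. Cells will undergo three freeze-thaw cycles in hypotonic buffer, extraction with 500 mM KCl, clarification, and dialysis. No immunoprecipitation is needed, because LIG3 dominates the following reaction.

Extract (0.5 to 2 µg) will be incubated with 50 ng of linearized, cohesive-ended plasmid for one hour at 25°C. The 20 µl mixture will contain 20 mM HEPES at pH 7.5, 80 mM KCl, 10 mM MgCl2, 1 mM ATP, and 1 mM DTT. Deproteinized DNA will be resolved on agarose. The joined fraction is products/(products + linear substrate), where products include circles, dimers, and multimers. Residual activity will be read from a dilution curve of vehicle extract.

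Loss will be accepted if 5 µg remains as inactive as 0.5 µg, about 5 ng of purified LIG3 restores joining, and nick ligation of labeled oligo(dT) on poly(dA) confirms the decline.

**The primary comet comparison will use days when activity has reached its minimum and apoptosis has not risen, regardless of the band.** These are expected to be days 3 and 3.5.

Normal recovery will not be taken as failed depletion, since LIG4 handles most cellular double-strand breaks and LIG1 supports alternative end joining. Claims about the alternative pathway will require canonical joining to be disabled. Small late defects may reflect apoptosis, and trace LIG3 may sustain repair, so conclusions will be confirmed in null cells rescued by another mitochondrially targeted ligase.

The discrepancy between band and activity is unexplained and rests on one cell system and antibody, with mixed findings elsewhere. We will check it by plotting both measurements from the same harvests.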